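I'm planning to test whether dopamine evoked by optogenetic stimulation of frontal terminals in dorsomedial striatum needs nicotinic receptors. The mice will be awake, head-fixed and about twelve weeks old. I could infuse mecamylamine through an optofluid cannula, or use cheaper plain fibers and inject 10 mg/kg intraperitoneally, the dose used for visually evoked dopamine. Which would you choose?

Your second option borrows a dose from a natural stimulus and applies it to a forced one. A pathway driven hard may deliver its full output while substantially inhibited. Something similar happens when phages are counted by the holes they make in bacterial lawns: a defense can leave the count unchanged, probably because reduced multiplication still makes a hole.

Your dopamine peak could be that hole, appearing despite a partial block and persuading you that the receptors are dispensable. Although this explanation hasn't been tested, the injection that removes over half of the visual response does little or nothing to the optogenetic one.

Choose the cannula, since infusion at the recording site removes about 60% of that same response. Record a baseline, deliver 2 µg/µL at 0.06 µL/min for about ten minutes, and record again, with saline in the same mice on counterbalanced days. This concentration may also block NMDA receptors, so check evoked acetylcholine too, which should survive if the drug is acting specifically.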